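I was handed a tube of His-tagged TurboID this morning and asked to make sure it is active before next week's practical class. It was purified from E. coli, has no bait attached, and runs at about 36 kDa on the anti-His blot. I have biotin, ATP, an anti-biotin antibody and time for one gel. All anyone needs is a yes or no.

The enzyme is TurboID, which was evolved by selection for self-labelling. An enzyme-only blot misleads with unfused AirID, which shows no detectable band even when active and needs an acceptor substrate instead. That does not apply to this tube, so the usual check will do.

I will incubate some with biotin and ATP for an hour and blot it beside an equal amount of untreated stock, since it may have picked up biotin in the bacteria. If the signal near 36 kDa increases, I will report it as active.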